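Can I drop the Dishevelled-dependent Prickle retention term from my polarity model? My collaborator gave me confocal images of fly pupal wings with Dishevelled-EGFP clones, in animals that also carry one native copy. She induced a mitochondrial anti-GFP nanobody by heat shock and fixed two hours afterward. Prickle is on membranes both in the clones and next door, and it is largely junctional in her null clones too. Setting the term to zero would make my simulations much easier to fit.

The usual way to set that term is to compare clone with neighbor and check against the null, but both comparisons can give zero when retention is real. Null tissue may have adapted. Sudden sequestration can release Prickle even with native Dishevelled present, yet Prickle can be back on membranes within an hour. The release also reaches cells without the tagged protein, so your reference may be affected.

Keep the term until you have the following data. The first two items matter most.

1. Induce for 90 to 120 minutes at 38°C, since longer shocks kill pupae. Fix immediately, then hourly. Score asymmetry separately from membrane association, because returning Prickle can be spotty and unpolarized. You can check that in your existing images.
2. Measure cytoplasmic Prickle in a fixed-size circle clear of membranes, in successive cells proximal and distal to each clone. Keep the sides separate, average per wing, and normalize to cells where the curve has reached baseline. Expect distal spread.
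3. Run uninduced, heat-only and nanobody-without-target controls, raising leaky stocks at 18°C.
4. Sequester the tagged protein with and without the native copy. Stain to see where native protein sits, as its western band can look normal regardless.
5. Photobleach several partners and calculate stable amount = prebleach intensity × (1 − normalized recovery plateau). Frizzled can lose stability while Flamingo still looks normal.
6. Repeat with protease cleavage, timing its recovery separately. Verify that partner totals, E-cadherin and the cytoskeleton are unchanged.

Distal spread would support a model in which Dishevelled retains Prickle across the junction, and freed Prickle destabilizes Dishevelled in its own cell. Do not equate the remaining activity with the untagged fraction. The cause of dominance is unproven, and two native copies might buffer better, so vary the dosage before generalizing your fit.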